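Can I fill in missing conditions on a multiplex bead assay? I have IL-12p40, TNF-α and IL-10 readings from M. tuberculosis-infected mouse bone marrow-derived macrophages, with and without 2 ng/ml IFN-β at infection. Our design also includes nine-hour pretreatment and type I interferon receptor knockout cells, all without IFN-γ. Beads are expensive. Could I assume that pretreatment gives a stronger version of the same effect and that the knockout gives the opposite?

Run both, because each guess is likely to mislead you. IFN-β at infection reduces p40 and TNF-α, but nine hours of pretreatment should increase them, even though IL-10 still goes up. Receptor deletion tends to reduce all three. Put simultaneous addition, pretreatment and knockout cells in one experiment, with a shared infection time, washing procedure and harvest. Divide each treatment by its untreated infected control, and the knockout by infected wild type. Support for the pretreatment reversal is still modest, so confirm both directions in independent cell preparations.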